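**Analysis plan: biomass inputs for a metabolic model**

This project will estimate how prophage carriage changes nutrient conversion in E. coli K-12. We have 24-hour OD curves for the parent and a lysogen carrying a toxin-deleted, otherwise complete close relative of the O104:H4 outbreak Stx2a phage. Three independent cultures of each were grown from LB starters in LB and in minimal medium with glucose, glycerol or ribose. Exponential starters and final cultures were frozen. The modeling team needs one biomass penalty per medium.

We will first decide which yields can be read as metabolism. In LB, lysogens of this phage group can match the parent's exponential growth and then drop to roughly 10-30% of its final OD, apparently through spontaneous induction. A penalty taken from that endpoint would treat biomass that was made and then lysed as biomass never made.

1. We will plot every complete, blank-corrected curve and report doubling time, peak OD, final OD and fractional loss, 1 − final/peak. Where LB carryover creates two growth phases, we will fit the second.

2. For every medium, we will run qPCR for a phage gene and a chromosomal reference on starter and final whole cultures. We will calculate ΔCt = Ct(phage) − Ct(reference), then ΔΔCt = ΔCt(final) − ΔCt(starter). The fold increase is 2^(−ΔΔCt). It can range from none to thousands depending on the medium, so no medium will stand in for another.

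3. Falling OD with a large increase will be classed as probable induction. Those endpoints will be excluded from the model fit.

4. In minimal media, we will check whether yield defects track copy increases. Defects that do not will support a separate metabolic cost. Where the plateau and copy ratio are both stable, the penalty will be 1 − (lysogen OD/parent OD). Where copies rise, that value will be flagged as possibly including lysis.

5. A fresh run will provide uninduced phage titers, viable counts across any decline, and colony PCR to confirm that survivors retain the prophage.

Evidence for the crash is narrow and does not include toxin-deleted derivatives, so our own curves will establish its presence, timing and depth. We will not transfer the penalties to other Stx2a phages, since 933W lysogens can release no detectable phage without induction.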